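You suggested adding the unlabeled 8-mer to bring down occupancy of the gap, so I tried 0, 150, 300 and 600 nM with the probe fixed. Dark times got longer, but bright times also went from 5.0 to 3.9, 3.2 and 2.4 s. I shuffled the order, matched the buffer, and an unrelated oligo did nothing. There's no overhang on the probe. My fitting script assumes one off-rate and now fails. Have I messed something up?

Probably not. Your numbers suggest that the unlabeled 8-mer is displacing bound probe as well as occupying empty gaps, which my suggestion didn't allow for. The reciprocal bright times are 0.20, 0.26, 0.31 and 0.42 per second, almost perfectly linear in concentration. This can happen without an overhang, possibly because fraying at the probe's ends gives the competitor a foothold. It doesn't occur with every construct or buffer, so confirm it with the checks below.

Replace the fixed off-rate with k_off = k0 + k2 × [competitor], starting from 0.20 per second and 3.6 × 10^5 per molar per second. Fit each concentration separately first, allowing for your minimum detectable duration. If the bright times need two exponentials, use their population-weighted mean. Dark times may also need more than one component, since they now include competitor visits.

The main alternative is that your analysis merges quick successive bindings, which become rarer with competitor. Reanalyze with gap bridging set to zero, one and two frames. If the slope collapses, use faster frames and less probe.

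To confirm displacement, load the gaps with probe, then rapidly flush with probe-free buffer containing either no competitor or 600 nM. Spots should disappear about twice as fast with competitor. If your flow is too slow, repeat the titration at a quarter of the probe concentration, where the slope should persist.

If you need lower occupancy with the original five-second events, simply use less probe.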